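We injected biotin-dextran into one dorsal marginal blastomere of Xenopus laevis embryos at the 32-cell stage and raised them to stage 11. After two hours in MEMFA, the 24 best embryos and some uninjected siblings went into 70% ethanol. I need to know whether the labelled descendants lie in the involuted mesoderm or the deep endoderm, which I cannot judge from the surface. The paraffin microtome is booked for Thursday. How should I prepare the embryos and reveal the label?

The usual approach is to clear such tiny specimens for about 30 minutes so that xylene cannot make them brittle. That overlooks their yolk, which may retain alcohol and exclude wax. Overnight clearing is reported to give better sections, although the evidence is only qualitative.

After 24 hours in 70% ethanol, use absolute ethanol and then absolute isopropanol for an hour each. **On Wednesday evening, start 12–16 hours in pure xylene** at room temperature. On Thursday, infiltrate with 65°C paraffin for one hour, embed, and cut at 8–10 μm. Take siblings through beforehand to confirm that the vegetal yolk and blastocoel roof hold together.

Your tracer remains detectable after this treatment. Dewax and rehydrate the slides in xylene, absolute ethanol and 70% ethanol, two minutes apiece, and wash in Tris-buffered saline at pH 7.5. Apply streptavidin–alkaline phosphatase at 1:5,000 overnight at room temperature. Wash, equilibrate in phosphatase reaction buffer at pH 9.5, and develop overnight in 10% BM purple at 4°C in darkness.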